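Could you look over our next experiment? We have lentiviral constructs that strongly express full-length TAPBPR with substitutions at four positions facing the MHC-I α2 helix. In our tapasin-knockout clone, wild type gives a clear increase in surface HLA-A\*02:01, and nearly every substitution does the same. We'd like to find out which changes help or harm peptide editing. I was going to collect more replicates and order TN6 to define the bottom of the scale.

Your signal arises while TAPBPR is mostly confined to the ER and Golgi, where it probably helps immature MHC-I through contacts that tolerate interface changes. Full-length TN6 should rescue too, although it cannot bind folded MHC-I. More replicates won't separate good editors from bad ones, so I suggest this plan.

1. Reclone the luminal domains onto the HLA-G transmembrane domain so that they reach the surface. This is the change that counts.
2. Compare wild type and TN6 with both anchors, scoring fluorescence as (mutant − vector)/(wild type − vector) for each anchor. Continue only if the wild-type chimera rescues and its TN6 counterpart sits near zero. The precedent is one overexpressing cell line, and yours could differ.
3. Retest your substitutions, favoring those that improve rescue more as chimeras. Measure total and surface TAPBPR before dismissing any weak performer.
4. Purify the interesting ectodomains and track fluorescent peptide loading by polarization, using a moderately stable placeholder with low background exchange. Obtain single-exponential rates at several TAPBPR concentrations, and judge editing by the slope of rate against concentration.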